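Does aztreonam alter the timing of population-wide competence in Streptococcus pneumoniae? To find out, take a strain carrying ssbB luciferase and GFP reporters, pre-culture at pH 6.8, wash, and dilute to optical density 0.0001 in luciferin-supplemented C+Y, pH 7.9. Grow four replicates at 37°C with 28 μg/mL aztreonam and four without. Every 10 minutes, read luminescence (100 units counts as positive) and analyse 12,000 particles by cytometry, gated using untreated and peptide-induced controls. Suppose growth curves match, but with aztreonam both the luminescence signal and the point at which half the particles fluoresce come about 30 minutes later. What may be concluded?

Aztreonam at 28 μg/mL delays population-wide competence by about 30 minutes under these conditions, and slower growth does not explain the delay.

The ssbB promoter is switched on during competence, and its two reporters give complementary views. Luminescence follows the total output of the culture, while cytometry follows how widely the response has spread. Both shift by about three sampling intervals, and the matching growth curves mean that treated cultures switch on at a higher optical density.

Could a few early competent cells be escaping detection? They could, especially in such dilute cultures, but the question concerns the bulk of the population. A rare, undetected minority cannot appreciably move the time at which half of 12,000 particles fluoresce. Any lag from the luminescence threshold or GFP maturation also applies to both groups and largely cancels in the comparison.

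The result can be reported as a delay of roughly half an hour, giving the spread across the four replicates and noting the 10-minute sampling resolution.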